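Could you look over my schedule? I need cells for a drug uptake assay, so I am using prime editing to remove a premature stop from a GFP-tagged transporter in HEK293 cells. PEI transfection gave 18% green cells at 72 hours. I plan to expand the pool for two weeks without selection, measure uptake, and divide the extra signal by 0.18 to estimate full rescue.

Measure the green fraction on assay day, because it will probably have slipped below 18%, making you underestimate rescue. Transfection injury is the likely reason, though evidence is sparse, so follow your pool every three days. Before concluding that the transporter slows growth, sort green and nongreen cells, rest them, and coculture equal numbers for twelve days. A constant ratio argues against that. For a richer pool, replace PEI with something milder or integrate a selectable editor under CAG, avoiding CMV. If correction then disappoints, examine editor expression first and the guide second.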